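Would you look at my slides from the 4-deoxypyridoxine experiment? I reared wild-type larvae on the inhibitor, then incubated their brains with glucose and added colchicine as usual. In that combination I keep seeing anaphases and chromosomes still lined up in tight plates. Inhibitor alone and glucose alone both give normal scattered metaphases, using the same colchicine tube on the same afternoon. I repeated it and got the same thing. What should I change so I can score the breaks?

I'd try adding tyrosine to the incubation. From your description, the spindles are still working in the combination, since cells need them to form plates and enter anaphase. Your controls clear the tube, and the repeat suggests a real effect. Glucose makes some spindles resist colchicine in pyridoxal kinase mutants, which lack active vitamin B6, and your inhibitor may do the same. Tyrosine partly reverses this in the mutants without noticeably changing breakage, possibly because the stable microtubules have lost tubulin's terminal tyrosine.

It may not carry over to the inhibitor, so first stain tubulin in formaldehyde-fixed brains after colchicine, without citrate, to see whether spindles persist only in the combination. Then split the doubly treated brains as follows, with about five per condition and your usual treatment alongside.

1. Include 1.7 mM tyrosine (0.31 mg/mL) from the start, dissolving it in warm saline and cooling before adding serum. Expect fewer spindles, though some will remain, and check that breakage is similar without it.
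2. Rinse twice and give your usual colchicine dose for an hour in fresh medium without added glucose. Keep the rinses brief, since breaks may be repaired once glucose is removed.
3. Keep the glucose and try three and ten times the dose, or 30 and 100 µM if you normally use 10 µM, though this may not overcome the resistance. Raise the dose before the time, because long arrests overcondense chromosomes.
4. Substitute nocodazole at about 10 µM for an hour, with a DMSO control. If it works where colchicine fails, that favours a difference in drug uptake or efflux.

Keep pyridoxal phosphate for rescue controls, because although it can improve arrest, it also suppresses the breaks.

Choose the mildest condition that gives few anaphases and scatters the chromosomes, then use it for every group, including untreated brains. Follow with 8 to 10 minutes in 0.5% sodium citrate and score at least 50 metaphases per brain on coded slides. If nothing works, skip the arrest and use citrate alone, accepting fewer usable metaphases, or omit both and score anaphase bridges and fragments.

Keep the current slides and count anaphases as a fraction of mitoses, because this could be a finding in itself. Their break counts may still be usable if you score every analysable metaphase and confirm the result with better arrest.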